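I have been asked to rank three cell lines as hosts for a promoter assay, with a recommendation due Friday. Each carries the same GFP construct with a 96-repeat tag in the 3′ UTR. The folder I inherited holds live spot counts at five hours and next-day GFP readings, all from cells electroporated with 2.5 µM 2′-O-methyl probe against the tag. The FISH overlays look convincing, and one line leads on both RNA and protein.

Could that lead come from the probe? This dose can boost both readouts in one line and spare another, so equal loading doesn't make my ranking fair. The overlays won't tell me, since FISH also sees any added transcripts.

For each host, I need a 0.05-5 µM series scored as matched/FISH spots, plus quantitative RT-PCR and cytometry against buffer-only electroporations at 5 and 24 hours. I'll rank them using each line's lowest dose that reaches the detection plateau without shifting expression. That may be 0.4-0.8 µM, but too few lines have been characterized to assume so.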